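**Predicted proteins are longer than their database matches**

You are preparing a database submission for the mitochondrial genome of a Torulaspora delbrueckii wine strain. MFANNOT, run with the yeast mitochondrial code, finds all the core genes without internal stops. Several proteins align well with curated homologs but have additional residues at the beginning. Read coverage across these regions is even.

**Likely cause:** Table 3 allows MFANNOT to initiate at upstream AUA codons, which are not established starts in yeast mitochondria. The additions stay in frame and escape stop-codon checks.

**Fix:** Redefine the coordinates using `-g 4`. Join the exons and translate them separately with the organism's own code, inferred with Codetta or from conserved alignment positions. If CUN encodes threonine, use table 3, customized if AUA remains isoleucine. Correct the translation table in the submission too.

**Check:** Each core gene should open with AUG, and the overhangs should be gone.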